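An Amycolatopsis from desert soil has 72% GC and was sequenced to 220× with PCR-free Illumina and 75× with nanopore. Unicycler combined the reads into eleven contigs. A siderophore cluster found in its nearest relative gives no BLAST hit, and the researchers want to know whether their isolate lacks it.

Extreme GC can leave regions with few short reads. Unicycler builds its graph from those reads, so whole clusters can disappear despite ample long reads, leaving BLAST nothing to find. Losses can exceed a tenth of such a genome, though hybrids at 30–68% GC can be nearly complete.

Labs' results vary, so test your strain by bypassing that graph. Assemble the long reads alone, polish with short reads where needed, and align both assemblies as nucleotides. Call the cluster absent only if the long-read assembly and raw long reads both lack it.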